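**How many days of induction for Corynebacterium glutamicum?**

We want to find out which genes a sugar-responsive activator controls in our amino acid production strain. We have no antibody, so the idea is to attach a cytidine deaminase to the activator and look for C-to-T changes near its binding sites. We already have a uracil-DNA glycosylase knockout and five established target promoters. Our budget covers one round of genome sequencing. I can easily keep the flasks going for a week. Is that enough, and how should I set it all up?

Run a cheap Sanger time course centred on 24 hours, and spend your genome budget on whichever time shows the most editing. A week could cost you much of your signal.

Edits pass to daughter cells, but those daughters must compete. A cell edited at your promoter may also carry mutations that slow it down, so the edited fraction can rise for about a day and then sink at all targets while inducer is still present. Competition is the likely explanation rather than an established one. The one-day figure also comes from Pseudomonas, so you need to check it in your host.

1. Attach a highly active deaminase through a short linker at the end farthest from the DNA-binding domain. The other orientation or a long linker can cost you activity.
2. Grow three independent cultures of the knockout carrying the fusion, plus parent, empty-vector and deaminase-only controls.
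3. Induce at an OD600 near 1.0, then dilute fivefold into fresh inducer every 12 hours. This allows replication to fix edits while limiting competition, though it does not prevent the decline.
4. Freeze cells at 12, 24, 36, 48 and 72 hours. Sanger sequence your five promoters, ideally a mix of strong and weak ones, and score the top base in each.
5. Sequence the peak pellets at about 100-fold coverage. If you skip the pilot, take the 24-hour ones.
6. Keep C-to-T and G-to-A variants common to all three cultures, and remove any seen in controls. Be suspicious of sites that also turn up with unrelated regulators.
7. Look for a motif within 100 bases on each side of promoter edits, and test new targets with a binding assay.

Do not rank affinity by percentage edited, and do not assume that an unedited promoter is unbound.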